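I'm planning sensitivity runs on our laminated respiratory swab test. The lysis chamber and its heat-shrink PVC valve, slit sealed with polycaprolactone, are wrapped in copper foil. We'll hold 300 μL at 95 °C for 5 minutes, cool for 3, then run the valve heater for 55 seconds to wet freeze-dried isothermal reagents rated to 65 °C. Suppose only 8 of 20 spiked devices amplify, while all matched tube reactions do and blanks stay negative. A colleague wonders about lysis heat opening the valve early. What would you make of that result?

Polycaprolactone melts near 60 °C, and heat-shrink PVC typically starts contracting below 95 °C. Copper spreads heat across this small distance within seconds, so five minutes of lysis could readily soften the seal and open the valve. Escaping liquid would be incompletely lysed or hot enough to damage reagents rated to 65 °C.

Your colleague's explanation is therefore the leading suspect. With every tube amplifying, 8 of 20 points to a device fault and shouldn't be reported as assay sensitivity. Run dye-filled devices with a thermocouple on the valve and its heater off, watching for early wetting. If they leak, separate the foil, add a thermal gap and repeat the runs.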